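A microbiologist would naturally assume that a drug which halts Staphylococcus aureus in broth will hit its target in serum too. But targocil, which blocks export of a cell wall polymer, can fail to stop that polymer accumulating in serum, even at far higher doses. Nobody knows why.

Parasitologists face something similar. Heartworm larvae from animals can keep swimming at drug concentrations that paralyse cultured larvae, probably because culture stunts development. No common mechanism is established, but in both cases the laboratory version looks easier to defeat.

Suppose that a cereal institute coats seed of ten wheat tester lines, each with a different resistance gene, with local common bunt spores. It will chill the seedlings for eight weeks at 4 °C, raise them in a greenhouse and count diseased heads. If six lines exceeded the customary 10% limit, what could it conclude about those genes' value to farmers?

The measurement comes from a substitute environment, while the conclusion concerns the real one, and substitutes often exaggerate vulnerability. Here the cold room and greenhouse replace the broth or culture dish. The institute could retire genes that still protect crops, although no analogy can say which.

It could conclude only that six lines failed indoors. The 10% limit does not transfer from the field, where the same spores can overcome considerably fewer lines. Prolonged early cold is probably responsible.

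To reach a verdict, sow seed carrying the same spores outdoors in autumn, in soil at 5–10 °C, with at least two randomized blocks, in each of two seasons. Call a gene overcome only if its line repeatedly exceeds 10% there. Until then, all six failures remain unconfirmed.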